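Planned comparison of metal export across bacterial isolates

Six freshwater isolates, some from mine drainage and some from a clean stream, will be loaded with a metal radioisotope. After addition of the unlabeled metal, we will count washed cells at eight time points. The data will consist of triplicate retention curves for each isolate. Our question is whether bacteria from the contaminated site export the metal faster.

Each curve will be interpreted against that isolate's half-inhibitory concentration for growth (IC50) and its total metal, measured by ICP-MS before and after chasing. One strong chase for everyone could overload sensitive isolates, inhibiting them or diluting their tracer, and exaggerate a difference between sites. We will therefore test several concentrations, beginning around IC50/10 while keeping a large excess over tracer. Doses that slow label loss while sharply raising total metal will be replaced by lower ones. Because evidence for this effect is limited, we will check for it in every isolate.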